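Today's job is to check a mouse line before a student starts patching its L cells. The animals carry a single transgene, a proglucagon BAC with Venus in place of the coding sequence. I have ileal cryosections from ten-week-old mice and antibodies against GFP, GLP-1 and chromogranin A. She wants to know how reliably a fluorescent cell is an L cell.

Do I need mesenchymal stains? They matter with BAC proglucagon-Cre, where recombination permanently marks hormone-negative cells in adult villus cores. Here, though, the promoter makes Venus directly. Fluorescence reflects current expression, and such reporters are not known to label that stroma.

The ordinary colocalisation will do. I'll stain GFP and GLP-1, include a no-primary control, and count across several sections per mouse. Double-positive cells over all Venus cells gives her the reliability she wants, and double-positive cells over all GLP-1 cells gives coverage.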